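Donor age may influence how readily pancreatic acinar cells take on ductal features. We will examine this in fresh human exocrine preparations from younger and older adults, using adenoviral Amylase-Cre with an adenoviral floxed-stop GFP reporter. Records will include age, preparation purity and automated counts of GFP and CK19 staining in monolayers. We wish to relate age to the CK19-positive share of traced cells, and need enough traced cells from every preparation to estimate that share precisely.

Precision depends on delivering the vectors before amylase promoter activity is lost, which happens rapidly during conventional incubation at 37°C. Every preparation will therefore receive both viruses, at 100 infectious units per cell each, throughout one night at 4°C. This holds cells in their acinar state during a long, effective exposure. Washing and about five days at 37°C will precede counting. We expect up to roughly three labelled cells in ten, exceeding the warm yield. As validation remains limited, initial preparations will be divided between cold and warm nights to verify that advantage.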